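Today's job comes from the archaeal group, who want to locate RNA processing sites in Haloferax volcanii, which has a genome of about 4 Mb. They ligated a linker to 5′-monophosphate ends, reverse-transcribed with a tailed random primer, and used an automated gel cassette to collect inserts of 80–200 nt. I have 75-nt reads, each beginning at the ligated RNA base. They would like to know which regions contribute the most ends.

On paper, no read should reach the far adapter. But a cassette is still a gel, and short fragments can get through. If I align raw reads end-to-end, I could lose something like half, especially from sites that leave short products. This is what I need to do.

1. I'll search the raw reads for the primer tail and plot where it starts, since default quality checks may miss it. If nobody knows the tail, I'll look for a recurring sequence after genome-matching prefixes. If it is rare and nearly everything aligns whole, I can skip rescue.

2. I'll trim it without touching 5′ ends, record insert lengths, and align both trimmed and untrimmed reads end-to-end.

3. I'll match the failures by exact 5′ prefix, shortening one base at a time and setting each aside once it matches. Errors and mispriming also end matches, so only following adapter establishes a short insert.

4. I need a length floor. A k-base sequence has about 2G/4^k chance matches in G bases, which here means 0.5 at 12 nt and 0.03 at 14 nt. I'll start at 15, adjust using shuffled reads, and list anything shorter as tentative.

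5. I'll count first bases by strand, weighting each of n equally good locations by 1/n and also saving unique-only counts. Full-length reads, confirmed short inserts and other rescued prefixes must stay apart, because they may mark different loci.

6. I'll check that the mapping gain fits the number of adapter-bearing reads long enough to map, and that recovered ends pile up at known processing sites.

For each length, regional enrichment is (reads in the regions / all mapped reads of that length) / (total region length / G), with 1 meaning uniform coverage. I'll include control regions and confirm patterns with unique reads, requiring adapter for short ones. I'll also warn the group that random priming can make an insert shorter than its RNA.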